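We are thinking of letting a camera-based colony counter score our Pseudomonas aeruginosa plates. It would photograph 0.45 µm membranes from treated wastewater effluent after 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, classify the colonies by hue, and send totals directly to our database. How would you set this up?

Restreak the flagged colonies before any total reaches the database. On these effluent membranes, about a third of suitably coloured colonies are other organisms, and a hue threshold will count them too.

Have the camera flag blue, green and all brown shades, since most true colonies are brownish. Streak each on the same agar, eight per plate at most, and incubate for 21 ± 3 hours at 41.5 ± 1 °C. Around a quarter fail, almost all of them other species, leaving roughly a tenth false. Upload only the number that regrow.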